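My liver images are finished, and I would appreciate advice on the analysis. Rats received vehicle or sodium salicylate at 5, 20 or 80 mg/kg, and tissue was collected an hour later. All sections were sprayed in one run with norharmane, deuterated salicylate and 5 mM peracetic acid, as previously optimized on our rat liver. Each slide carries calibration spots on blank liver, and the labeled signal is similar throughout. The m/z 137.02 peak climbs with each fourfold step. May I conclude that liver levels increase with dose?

That is the natural reading, and the usual calibrated comparison will test it. Fourfold spacing causes trouble when the quantity being stepped is the peracetic acid in the matrix. Crystal size and signal then change over so short a range that the useful setting can be skipped. You stepped the dose given to the rats, while every section shared one optimized coating. Differences in additive therefore cannot explain your trend, and no new matrix screen is needed.

Outline comparable liver regions, leaving out folds and tears. Divide salicylate intensity by the deuterated signal, and convert that ratio with the calibration on the same slide. Make sure the values lie within the calibrated range, the vehicle livers are blank, and the peak fragments to m/z 93.03.

Average the sections from each rat, since the animal is your independent replicate. Plot those averages against dose and estimate the trend with a confidence interval. If it is clearly positive, conclude that liver salicylate at one hour rises with dose across the range you gave.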